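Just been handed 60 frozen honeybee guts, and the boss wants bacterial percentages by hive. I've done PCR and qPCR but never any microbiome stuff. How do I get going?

Use 16S amplicon sequencing, extracting the DNA yourself and letting a facility prepare the libraries.

- Keep the guts frozen and check the hive labels. Process them individually, ideally at least five per hive.
- Ask the facility for V4 sequencing, 2 × 250 bases, at roughly 20,000 reads per gut, and get their DNA requirements.
- Practise on spare bees with a bead-beating kit such as DNeasy PowerSoil Pro. Mix hives across batches, including a blank per batch and a mock community.
- Analyse with DADA2 and the BEExact database, removing chloroplast and mitochondrial reads.
- Calculate percentages per bee, then average by hive. Expect mostly Lactobacillus, Bombilactobacillus, Gilliamella, Snodgrassella and Bifidobacterium.

Ask your boss first whether those five groups would suffice, since published qPCR assays could then do the job.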